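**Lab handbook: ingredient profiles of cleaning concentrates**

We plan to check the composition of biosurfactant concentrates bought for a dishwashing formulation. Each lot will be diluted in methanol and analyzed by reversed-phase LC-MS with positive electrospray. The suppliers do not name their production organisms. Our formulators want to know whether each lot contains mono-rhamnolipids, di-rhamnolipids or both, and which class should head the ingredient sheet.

1. Confirm that mono- and di-rhamnolipid standards separate, because masses alone can mislead. Arctic *Pseudomonas* extracts show weak di-rhamnolipid ions under peaks where NMR, after purification, finds only mono-rhamnolipid.
2. Overlay each lot's same-chain pairs, 146.058 Da apart. The effect is unproven in these concentrates, but retention is the first check.
3. Count di-rhamnolipids with their own peaks at standard retention times, since separation precedes ionization.
4. Never assume that the heavier ion is the parent, or you may delete the main ingredient. Where it is weak and only coelutes, list the mono-rhamnolipid and mark its partner as a suspected artifact.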